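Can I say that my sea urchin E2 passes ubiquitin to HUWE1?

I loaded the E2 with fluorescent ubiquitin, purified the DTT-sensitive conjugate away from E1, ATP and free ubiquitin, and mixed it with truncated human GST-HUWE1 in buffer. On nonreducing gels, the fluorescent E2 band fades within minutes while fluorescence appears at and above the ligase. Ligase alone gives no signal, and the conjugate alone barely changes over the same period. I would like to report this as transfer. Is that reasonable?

Yes, that is the right reading of your experiment.

The reason people hesitate over truncated HUWE1 applies to reactions in which E1, ATP and free ubiquitin are all present. In that mixture, an E2-like protein may promote chain formation without ever holding ubiquitin itself, so an empty lane without it says little about its chemistry. Those experiments need a catalytically dead E2 and separate evidence of charging.

In your tube, all the ubiquitin starts on the E2. The DTT sensitivity supports a thioester linkage, and you removed the E1 and ATP that could provide another route to the ligase. Label arriving on HUWE1 therefore came from the E2 conjugate. Its stability on its own, together with the gain of label on the ligase, shows that the fading is more than spontaneous hydrolysis. An alanine mutant could not be loaded in the first place, so you do not need one for this claim.

Quantify both sets of bands over time, show your two controls, and report that the E2 transfers ubiquitin to this HUWE1 construct in vitro.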